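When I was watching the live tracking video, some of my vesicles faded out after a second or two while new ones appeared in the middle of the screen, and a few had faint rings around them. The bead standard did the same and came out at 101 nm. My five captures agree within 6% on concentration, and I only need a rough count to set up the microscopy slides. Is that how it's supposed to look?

Yes, that's how it should look. The instrument sees only a thin illuminated slice of the sample, and vesicles diffuse in three dimensions, so they fade as they leave that slice and can appear anywhere on screen as they enter it. The faint rings are diffraction patterns from particles slightly out of focus. Your beads did the same, and agreement within 6% across five captures is plenty for a rough count.

Average the five concentrations and multiply by your dilution factor, unless you already entered it in the software. For the slides, try your calculated dilution plus one about threefold either side, since coverage also depends on how readily the vesicles stick to the glass.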